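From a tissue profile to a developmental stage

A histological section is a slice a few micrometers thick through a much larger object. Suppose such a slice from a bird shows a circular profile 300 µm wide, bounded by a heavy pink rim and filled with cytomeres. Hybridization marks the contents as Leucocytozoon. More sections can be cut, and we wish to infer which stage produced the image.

Start with the objects that could yield this profile. One parasite may enlarge one host cell and become an encapsulated megalomeront. Alternatively, many meronts, each usually below 50 µm, may fill a vessel until their boundaries blur. Both give a large, rimmed mass of cytomeres, both bind the probe, and both rims may contain collagen. None of those observations can therefore separate them.

The first object should contain a central body, the greatly enlarged host nucleus. A thin slice can miss it, so we search further levels and prepare adjacent 2 µm sections for H&E, hybridization and immunostaining.

The second object should retain parts of a vessel, which gives us the most useful test. Smooth muscle and pericytes can be labeled for alpha-smooth muscle actin. After 20 minutes of retrieval at 97 °C in pH 6 citrate, we apply clone 1A4 for 30 minutes, starting at 1:500 and adjusting against the section's normal vessels.

Capsule myofibroblasts can also express actin, so we need anatomical support. A vessel predicts flat to cuboidal lining cells, branches or capillary connections, and luminal erythrocytes. Blood counts only within an intact wall, since it can enter a ruptured megalomeront. A negative endothelial marker means nothing unless normal vessels label.

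Multiple parasites also predict grape-like subunits, each with its own cytomeres. Young, pale ones tend to lie outside mature, dark ones.

The decision follows. Actin plus vascular anatomy gives "intravascular meront cluster," whose diameter describes the group and whose report should note occlusion, gliosis or inflammation. One enlarged cell with a central body gives "megalomeront." Anything else remains undetermined.

The central body premise fails for Haemoproteus, so coinfections need genus-specific probes. It also fails for Leucocytozoon caulleryi in chickens, which can mature extracellularly. Finally, few observations underpin this reasoning, so we check that several predictions hold across sections.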